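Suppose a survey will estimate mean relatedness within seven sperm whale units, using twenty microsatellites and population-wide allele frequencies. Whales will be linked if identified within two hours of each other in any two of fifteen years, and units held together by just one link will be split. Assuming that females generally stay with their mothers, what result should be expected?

Membership here rests on connections that never expire. Under any such scheme, repeated meetings can bind separate groups through numerous links, leaving no single weak point to cut.

Relatedness should be higher within units than between them. But if two unrelated families gradually merge, their cross-pairs will pull the within-unit mean down. The survey could then understate the maternal basis of the original units.

Because the two-hour, two-year rule only accumulates, the bridge check must be followed by annual analysis. Calculate daily half-weight indices in each well-observed year, flag modularity above about 0.3, and tabulate days together and apart. Matrilines with fluctuating association remain one unit with labelled modules. Sets progressing from separation to near-constant company remain distinct units, with the merger's timing recorded. Report the mean both pooled and split.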